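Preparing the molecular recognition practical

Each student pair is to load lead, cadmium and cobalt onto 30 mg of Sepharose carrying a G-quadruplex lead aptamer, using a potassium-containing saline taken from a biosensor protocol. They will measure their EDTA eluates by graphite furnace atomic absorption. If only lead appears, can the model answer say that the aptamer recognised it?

Problem: That result would not demonstrate recognition. Some potassium salines let cadmium and cobalt through while holding lead on DNA that is no aptamer.

Check: Give each pair a second cartridge bearing poly-T. Whatever the chemistry behind the background, similar lead recovery from both cartridges defeats the demonstration.

Remedy: Replace the saline entirely with 5 mM MgCl₂, pH 6.0. Supplementing it is unreliable, since control DNA still holds lead in a Tris, sodium and potassium buffer containing magnesium.

Have students keep the new medium and their samples at 4 °C. They should condition with 5 mL, load 1 mL containing 30 ng of each metal, and wash five times with 1 mL. They then elute at room temperature with three 250 µL additions of 1 mM EDTA, pH 6.0, closing the tap for seven minutes each time. Leave copper out of the mixture, as it binds both cartridges and emerges with lead.

Expected outcome: Clean standards give roughly four-fifths of the lead back from the aptamer and a tenth from poly-T, while cadmium and cobalt wash away. Build the model answer around that contrast.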